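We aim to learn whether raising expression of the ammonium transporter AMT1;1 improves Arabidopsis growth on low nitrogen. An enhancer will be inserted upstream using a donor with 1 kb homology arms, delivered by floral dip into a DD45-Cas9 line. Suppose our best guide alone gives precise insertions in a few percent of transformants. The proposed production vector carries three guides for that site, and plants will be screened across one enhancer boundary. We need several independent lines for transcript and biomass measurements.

The growth analysis depends on recovering enough correct alleles, so production will use one cassette. At ROS1, another Arabidopsis locus served well by a single guide, three or four cassettes reduce precise knock-ins severalfold, whether the guides are identical or different. Junction positives remain frequent, so the proposed screen would not reveal such a shortfall.

1. We will build one-cassette and three-cassette versions of our best guide with the same enhancer donor, and transform them side by side into the same Cas9 line.
2. We will collect several hundred T1 plants per version, and more if precise events prove rarer than a few percent.
3. Boundary PCR will serve only to nominate candidates. A plant can have one correct junction and extra T-DNA at the other end, which would confound any claim about the enhancer.
4. Each candidate will be amplified with primers outside both homology arms. Only the correct full-length allele will count as precise. This is the measurement on which everything else rests.
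5. For each version, we will divide precise plants by all transformants screened and use that rate to choose the vector for further dips.
6. Transcript levels and biomass will be measured in homozygous descendants of independent precise events, alongside siblings lacking the insertion.

Is one cassette sure to give more lines? No. The decline is known from ROS1, and results differ between labs, which is why we will check it at our promoter. What we can rely on is that full-length PCR distinguishes complete insertions from those with just one good boundary. The three-cassette version is only something to test. We will make lines with the single cassette and switch only if the comparison shows a better precise yield from three.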